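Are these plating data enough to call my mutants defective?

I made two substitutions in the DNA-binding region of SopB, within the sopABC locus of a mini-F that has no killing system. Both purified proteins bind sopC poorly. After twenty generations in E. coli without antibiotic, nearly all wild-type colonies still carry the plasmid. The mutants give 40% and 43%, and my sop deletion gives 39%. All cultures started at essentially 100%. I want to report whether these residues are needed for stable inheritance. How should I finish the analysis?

Your present assay answers the question, so calculate the rates and run the ordinary controls.

Having the genes beside their centromere becomes a concern when a biochemically weakened mutant looks stable, or nearly so. That arrangement can conceal a substantial defect, and supplying the operon from a second plasmid can expose it. Your mutants, however, already disappear about as fast as the deletion. Nothing has been concealed, and a more sensitive layout has no room to enlarge the effect.

1. Convert each result to loss per generation with L = 1 − (Fₙ/F₀)^(1/n), where F is the fraction carrying the plasmid and n is the number of generations. Your figures give about 4.5% and 4.1% for the mutants and 4.6% for the deletion.
2. Repeat with independent transformants, adding samples at about five and ten generations. At these rates, the carrier fraction halves roughly every fifteen generations, so early points are useful.
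3. Follow wild type for longer. If you find too few plasmid-free colonies to estimate its rate, give an upper bound, and express the mutant-to-wild-type ratios as lower bounds.
4. Show the deletion alongside the mutants, because it marks the loss expected without partition. Do not rank the two mutants on a gap that colony sampling could easily produce.
5. Check SopB abundance and plasmid copy number. Before blaming DNA binding specifically, also confirm that the proteins still self-associate and bind SopA.

If those controls hold, report that each substitution essentially abolishes stabilization at the native locus, consistent with its poor binding to sopC.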